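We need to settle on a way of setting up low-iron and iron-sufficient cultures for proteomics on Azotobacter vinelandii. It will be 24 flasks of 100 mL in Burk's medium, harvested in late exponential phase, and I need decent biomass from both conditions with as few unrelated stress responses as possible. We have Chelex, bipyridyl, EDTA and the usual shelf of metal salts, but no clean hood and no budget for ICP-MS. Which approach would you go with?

I'd use Burk's with two levels of added iron and no chelator. Bipyridyl and EDTA bind other metals and would add their own signatures to the proteome.

1. Soak flasks overnight in 1 M HCl and rinse with ultrapure water. Use 500 mL baffled flasks, ideally polycarbonate, at 30 °C and 200 rpm.

2. Prepare one batch of medium without iron, keeping molybdate constant. Add iron after autoclaving from fresh, filtered FeSO4 in 10 mM HCl.

3. Pilot 0, 0.5, 1, 2, 5 and 20 µM iron, using washed cells passaged twice at about 2 µM to reduce their stores.

4. Take 20 µM as sufficient, and choose a low dose giving roughly 60 to 80% of its yield with clear siderophore production by CAS assay. Restored growth after adding iron back confirms limitation without ICP-MS.

5. Harvest at the same growth phase, using each condition's own curve, and check that the low-iron cultures are already making siderophores by then.

If the zero-iron pilot grows normally, treat the sucrose and phosphate solutions with Chelex, then add magnesium, calcium and trace metals afterwards.

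Unless nitrogen fixation is part of your question, add 10 to 15 mM ammonium acetate to both conditions, including the pilot. Nitrogenase needs a lot of iron, so you could otherwise end up measuring nitrogen starvation too.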